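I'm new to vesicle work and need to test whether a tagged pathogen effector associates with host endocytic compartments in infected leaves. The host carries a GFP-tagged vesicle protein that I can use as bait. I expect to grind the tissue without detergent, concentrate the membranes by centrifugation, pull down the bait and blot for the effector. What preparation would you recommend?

Most people would first remove medium-speed material and capture from a 100,000 × g pellet, reasoning that coated vesicles are small. With Pi04314 and Avrblb1 in Nicotiana benthamiana infected by Phytophthora infestans, that wastes the better sample. These effectors co-purify with clathrin or Ara6 largely from the 30,000 × g pellet. Your own combination has to be tested before you assume the same ranking.

Filter the extract, then clear it for 10 min at 1,000 × g and 40 min at 16,000 × g. Save the pellet from 1 h at 30,000 × g and the pellet from a further hour at 100,000 × g. Pre-clear each with 20 μL of control beads for 1 h, then capture overnight at 4 °C on 20 μL of anti-GFP beads.

Finding bait and effector in a crude pellet does not establish association. Compare eluates from equal tissue amounts on one blot for effector, bait and an endoplasmic reticulum marker. Take forward the fraction with more effector and no marker, or both if there is little between them.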